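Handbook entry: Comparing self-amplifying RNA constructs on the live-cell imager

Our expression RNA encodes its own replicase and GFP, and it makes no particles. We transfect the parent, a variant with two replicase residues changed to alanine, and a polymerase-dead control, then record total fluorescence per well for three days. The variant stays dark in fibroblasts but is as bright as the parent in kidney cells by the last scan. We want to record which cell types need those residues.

Recording "not needed in kidney cells" could credit the variant with fluorescence made by the parent sequence. The replicase makes copying errors, and an RNA that regains the original residues can outgrow the variant within two or three days, without leaving its cell. If this happens in only one cell type, a shared requirement looks cell-specific. Replicate wells may repeat the same selection, and the dead control cannot expose it. Sequence the RNA in the bright wells before interpreting them.

1. Save some input transcript, and harvest parallel wells at 4, 12, 24, 48 and 72 hours. An early sample alone can miss a later takeover.
2. Remove template DNA and run RT-PCR across both codons. Include a reaction without reverse transcriptase, since surviving DNA would report the sequence you started with.
3. Sequence the input and every fluorescent condition, and inspect each altered base in the traces. This is the deciding step, because automatic base calls hide mixtures. Estimate the parental fraction as parental peak height divided by summed peak heights. Fractions below roughly 10 to 20 percent may be invisible.
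4. Confirm that construct RNA clearly exceeds that in the dead control. Otherwise, leftover input may mask what replicated, so sequence a later harvest or the negative strand.
5. If the parental fraction climbs, record reversion and do not report brightness as variant fitness. The substitutions are costly in kidney cells too. Repeat from a freshly isolated, verified clone, because trace parental contamination can look identical.
6. If the alanines persist, sequence overlapping amplicons across the whole RNA, since a change elsewhere could compensate.
7. Record tolerance only if the sequence is stable and early kinetics match the parent. Compare the parent's amplification between cell types too, because a general defect may fall below detection in the less supportive one.

Evidence on how often takeover occurs is thin, so check each construct that lights up.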